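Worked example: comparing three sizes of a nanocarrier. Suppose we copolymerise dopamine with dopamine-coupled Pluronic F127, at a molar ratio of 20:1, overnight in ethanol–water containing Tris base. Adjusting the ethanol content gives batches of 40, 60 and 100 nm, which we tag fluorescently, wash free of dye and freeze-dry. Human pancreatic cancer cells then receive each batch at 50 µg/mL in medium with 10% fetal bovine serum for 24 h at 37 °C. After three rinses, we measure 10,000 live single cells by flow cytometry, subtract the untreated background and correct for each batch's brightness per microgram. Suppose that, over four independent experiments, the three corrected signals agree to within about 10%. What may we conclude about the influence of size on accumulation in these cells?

The cytometer responds to dye in or on each cell. Dividing by brightness per microgram converts this to a relative measure of cell-associated particle mass. With the same label, material and cells throughout, environmental effects on brightness should largely cancel.

Equal signals could arise if salts and serum turned all three batches into similar aggregates. However, a 20:1 molar feed is roughly four-fifths F127 by mass, so even partial incorporation should provide a substantial poly(ethylene oxide) layer. This stabilises particles sterically, tolerates physiological salt, limits protein adsorption and aids redispersion after drying. A protein coat a few nanometres thick would leave 40 and 100 nm particles clearly distinct. Erasing that difference would require extensive aggregation, which is unlikely here, and light scattering in medium could confirm the sizes.

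If no particles entered at all, released dye or surface-bound material could still give a signal. Either would have to dominate in every batch, and match closely after correction, to conceal a large size effect. The particles have been washed free of dye, their coating discourages adhesion, and the cells are rinsed three times after a full day of endocytosis. Internalised particles are therefore the likelier main source, although flow cytometry alone does not locate them.

The reasonable conclusion is that size between 40 and 100 nm has little influence on the mass of this carrier accumulated by these cells at 50 µg/mL over 24 h in serum. Equal mass means roughly 16 times as many 40 nm as 100 nm particles, assuming equal density, but the same ratio was present in the doses. The finding concerns net accumulation at this endpoint and leaves initial uptake rates and entry routes open.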